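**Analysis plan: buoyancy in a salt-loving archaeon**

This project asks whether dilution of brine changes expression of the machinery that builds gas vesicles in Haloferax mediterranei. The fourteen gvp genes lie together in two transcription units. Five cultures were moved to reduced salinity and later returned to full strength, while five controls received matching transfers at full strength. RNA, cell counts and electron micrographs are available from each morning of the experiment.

Conventionally, gvpA would serve as the readout, but even genes transcribed together can respond in opposite directions or on different days. We will therefore quantify all fourteen at every sampling, plotting individual log2 fold changes and confidence intervals against vesicles per cell.

A mixed model of ΔCq will include gene, salinity, day and all interactions, with random effects for culture and RNA sample. Terms combining gene and salinity will test divergence. We will describe a cluster-wide response only if genes agree. Any null finding will apply solely to the gene concerned.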